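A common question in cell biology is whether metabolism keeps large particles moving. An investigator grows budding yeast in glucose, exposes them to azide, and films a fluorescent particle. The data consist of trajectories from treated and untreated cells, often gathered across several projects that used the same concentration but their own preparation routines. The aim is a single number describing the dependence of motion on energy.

Most people would first pool everything by dose and read the lost mobility as the ATP-driven fraction. To see what this assumes, write the diffusion coefficient as K(A, p, V), for ATP, cytosolic pH and volume. For small changes,

ΔK ≈ (∂K/∂A)ΔA + (∂K/∂p)Δp + (∂K/∂V)ΔV.

Pooling assumes that dose fixes all three changes, and the ATP reading assumes that the last two terms vanish. Neither assumption is safe. Azide added straight to a culture acidifies cells more than azide supplied in glucose after a sugar-free wash, and causes roughly twice the slowing.

Each term therefore dictates a step. Hold delivery constant, or run both versions in parallel, so that the changes are reproducible. Measure A by luciferase, p by calibrated pHluorin and V by imaging. Report 1 − K(treated)/K(untreated) separately for each protocol. Then reproduce Δp with sorbate and ΔV with NaCl. If either control gives the same slowing, the ATP term is not required.

Acidification explains the gap only by correlation so far, so repeat these checks for each particle and medium.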